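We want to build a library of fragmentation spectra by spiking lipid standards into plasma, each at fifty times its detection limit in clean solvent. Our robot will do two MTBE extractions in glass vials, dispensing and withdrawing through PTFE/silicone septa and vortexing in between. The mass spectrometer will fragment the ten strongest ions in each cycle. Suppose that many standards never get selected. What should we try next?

Plasma's own lipids can outrank a standard even at fifty times its detection limit, so you may need a larger spike or an inclusion list, but neither would remove competing ions that the method itself adds.

I would look first at the part of the apparatus that gets damaged during use. A laminate is only as inert as its surface while that surface stays whole. Break it in the presence of a moving solvent, and the buried layers are extracted along with the sample.

In your vials, repeated piercing cracks the PTFE, and vortexed MTBE draws polysiloxanes out of the silicone. These give strong ions that can crowd your standards out of the top ten and weaken their ionization too. You might then write off perfectly good lipids as unsuitable for the library.

Look through the selected precursors for a series 74.019 Da apart, and then take the silicone out of the closure altogether. Unbacked PTFE discs typically cut those peaks more than a hundredfold. A red rubber backing gives only about tenfold, and pre-slit silicone septa probably won't help. Use a conical side-port needle, since blunt tips can core the discs. The holes will stay open, which is workable if vials wait at about 4°C and are handled promptly. Finally, rerun one spiked sample with each closure and count the standards selected, because a cleaner background doesn't guarantee a particular gain in spectra.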